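See extra sequencing coverage over a gene's exons and none over its introns, and you may hastily announce an extra copy without introns. But the introns may be there, so changed that their short reads no longer align to your reference. Longer reads can reveal them. The general point is that a method which recognises by resemblance gives the same answer for altered and for absent.

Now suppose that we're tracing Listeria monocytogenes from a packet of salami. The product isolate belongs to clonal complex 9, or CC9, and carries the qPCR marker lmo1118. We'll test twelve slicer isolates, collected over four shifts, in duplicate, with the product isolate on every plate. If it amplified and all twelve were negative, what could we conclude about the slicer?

Notice that we'd be judging kinship by one short stretch of DNA. A relative that differs just there looks like a stranger. Our primers are doing the aligner's job, and the slicer isolates could be those unrecognised introns. We could say that the marker wasn't detected, but clearing the slicer might leave the source in service. Duplicates would simply agree with each other.

There is one difference. Those introns were present but altered, whereas this gene can be gone altogether, probably deleted through flanking insertion sequences. A more tolerant PCR won't find it.

So remember that isolates with and without lmo1118 can belong to the very same clone, however well your reference amplifies. To rule one out, show what else it is. Test the twelve for the plant's other complexes, commonest first. Set your own cycle threshold cutoffs just above known positives, with known negatives at similar DNA concentrations, because a published cutoff can admit wrong-complex signals. Leave intermediate results unassigned. Then confirm the species of everything unassigned, sequence it, and judge the slicer by genome-wide distance to the salami isolate.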